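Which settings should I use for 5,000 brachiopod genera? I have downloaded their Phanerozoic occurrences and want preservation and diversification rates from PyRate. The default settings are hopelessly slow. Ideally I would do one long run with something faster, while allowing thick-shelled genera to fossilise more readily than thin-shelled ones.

Use the Gibbs sampler, but omit Gamma preservation heterogeneity (-mG). With so many genera, that pairing can produce false convergence: every trace looks stable while preservation rates differ greatly among replicates. One run therefore cannot be trusted, however high its effective sample size. Without -mG, expect almost the same estimates as standard Metropolis-Hastings gives for that model.

The failure's frequency is unknown, so run ten age-randomised replicates and compare their preservation rates bin by bin before pooling. Acknowledge that you ignored differences among genera, and investigate those using -mG with Metropolis-Hastings on smaller subsets.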